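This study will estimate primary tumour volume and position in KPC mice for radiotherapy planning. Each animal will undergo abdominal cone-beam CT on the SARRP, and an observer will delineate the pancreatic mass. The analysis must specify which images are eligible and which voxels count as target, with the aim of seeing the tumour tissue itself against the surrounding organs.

Eligible images will be acquired about 24 hours after intravenous Fenestra LC. This liver agent accumulates in these tumours and brightens them unevenly by the next day. Unenhanced and one-hour scans will be excluded because neither defines the boundary clearly.

The observer will first identify the liver and spleen, which also enhance, from their shape and location. No intensity cutoff will define the target, because it could discard weakly enhanced tumour. Volume and centre will be calculated from a manual contour enclosing the complete mass, including its dim areas.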